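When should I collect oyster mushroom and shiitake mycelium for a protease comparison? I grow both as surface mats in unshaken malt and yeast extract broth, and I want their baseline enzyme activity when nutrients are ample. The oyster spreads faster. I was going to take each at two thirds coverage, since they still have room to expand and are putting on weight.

Harvest while about half or more of the broth's free amino acids remain. Mycelium can keep spreading and gaining weight after they are exhausted, so your checks could pass starved cultures. Filter and deproteinize spent broth, assay it with ninhydrin against glycine, and divide by the result for unused broth. Bear in mind that ninhydrin also detects ammonium. Water moulds can consume half by one fifth coverage, but mushrooms need their own calibration, so start sampling near one tenth. Then test the broth from each dish you actually collect.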